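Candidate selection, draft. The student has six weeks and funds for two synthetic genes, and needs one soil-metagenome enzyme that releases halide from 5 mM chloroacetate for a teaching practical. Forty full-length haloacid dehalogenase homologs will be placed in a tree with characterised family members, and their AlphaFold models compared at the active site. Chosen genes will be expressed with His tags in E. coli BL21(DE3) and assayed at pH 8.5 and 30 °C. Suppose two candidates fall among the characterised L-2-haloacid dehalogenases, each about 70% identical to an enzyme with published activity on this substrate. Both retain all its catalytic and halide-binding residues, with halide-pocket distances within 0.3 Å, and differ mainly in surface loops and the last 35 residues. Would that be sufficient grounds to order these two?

We are borrowing a function from characterised enzymes, so let's see how far we are stretching it. The haloacid dehalogenase superfamily is full of phosphatases, which makes a database annotation weak evidence. Our candidates, though, would sit among characterised L-2-haloacid dehalogenases, at about 70% identity and with the catalytic and halide-binding residues intact. That largely disposes of misannotation.

Could we have the right family but the wrong substrate? That would worry us if the reference activity were only on 2-chloropropionate, but it is on chloroacetate itself. Our conditions are also ordinary for these enzymes, which typically favour alkaline pH and work well at 30 °C. Even partial conversion of 5 mM substrate should give measurable chloride.

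We shouldn't lean much on the 0.3 Å agreement, since AlphaFold tends to give close homologs similar pockets, but the sequence evidence stands without it. What about the loops and the last 35 residues? They could affect rate, stability or dimerisation. However, these are the places where working homologs usually differ, both genes are full length, and none of the known functional residues has changed. A practical only needs a clear signal, so we could tolerate an enzyme several times slower than its relative.

Finally, a soil origin says little against expression in BL21(DE3). These are small, soluble bacterial enzymes that need no cofactor and are routinely made with His tags. Either could express poorly, but we need only one, and the second gene is our cover. Assuming a typical two or three weeks for synthesis, we have time to express and assay both, whereas more modelling would use up that time without settling anything.

So yes, those would be sufficient grounds. I think it very likely that at least one will release chloride under your conditions, and we should order both.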